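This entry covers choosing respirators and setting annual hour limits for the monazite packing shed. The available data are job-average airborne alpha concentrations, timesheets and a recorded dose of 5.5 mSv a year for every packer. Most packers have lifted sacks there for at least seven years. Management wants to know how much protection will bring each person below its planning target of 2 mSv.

The identical 5.5 mSv entries show that nobody has been assessed individually. Group air estimates can be severalfold low, so protection sized from them may miss the target.

1. Reduce dust and provide interim respirators now, because verification takes time.
2. Check sampler efficiency for the measured particle size, correct self-absorption, and sample packers individually. Use 1.7 m³/h, because lifting increases breathing.
3. Where detectable levels are predicted, obtain repeated 24-hour urine thorium results from long-serving packers, with lung counts if feasible. These test the air record independently.
4. Subtract unexposed controls' values to remove background. Divide by the ICRP Type S prediction for 1 Bq/day over each person's service to obtain intake.
5. Vary model assumptions, especially dissolution, which strongly affects urine-based dose. Compare with air estimates for the same years, because bioassay averages over past conditions.
6. Investigate persistent gaps and reassess individually, since no general multiplier is established.
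7. Divide each reassessed dose for current conditions by 2 mSv to obtain the reduction required. Lower only the inhaled portion when crediting respirators, because they do not stop external radiation.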